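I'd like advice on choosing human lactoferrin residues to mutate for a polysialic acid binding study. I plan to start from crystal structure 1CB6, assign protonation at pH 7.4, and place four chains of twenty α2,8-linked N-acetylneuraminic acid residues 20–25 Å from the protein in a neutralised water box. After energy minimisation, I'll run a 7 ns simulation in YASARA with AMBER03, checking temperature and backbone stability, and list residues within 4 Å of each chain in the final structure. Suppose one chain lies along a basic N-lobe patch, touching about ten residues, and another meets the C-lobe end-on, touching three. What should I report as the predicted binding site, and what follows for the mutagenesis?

In 7 ns, a long, flexible polyanion starting 20–25 Å away has time to make a first contact, but little chance to detach and explore alternatives. Ten contacts versus three may therefore reflect starting positions and chance, and a stable protein backbone doesn't establish converged binding. The basic N-lobe patch is electrostatically plausible, but another run could give different residues and orientations.

Report that patch as a candidate from one trajectory, with neither contact established as a binding site. Before choosing mutants, run several much longer simulations from different placements and rank residues by contact occupancy. Then mutate recurring, exposed arginines and lysines, checking folding and measuring binding.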